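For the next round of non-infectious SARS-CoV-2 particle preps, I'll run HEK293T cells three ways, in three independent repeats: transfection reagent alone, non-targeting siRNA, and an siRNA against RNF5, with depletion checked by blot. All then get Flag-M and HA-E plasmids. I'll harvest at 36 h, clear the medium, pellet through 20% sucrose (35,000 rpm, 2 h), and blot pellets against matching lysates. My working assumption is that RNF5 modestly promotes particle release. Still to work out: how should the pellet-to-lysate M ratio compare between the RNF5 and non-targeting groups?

From the cell's perspective, the siRNA arrives first, RNF5 message falls within about a day, and the existing protein then turns over. A second transfection follows, and M and E accumulate and bud mostly during the latter part of the next 36 hours. One concern is that dividing cells could recover RNF5 before this happens. With the usual day or so between transfections, however, harvest falls around 60 hours after siRNA delivery, within the normal period of knockdown. Substantial recovery is unlikely, and blotting the harvest lysates would reveal it.

Two transfections and viral protein expression also stress the cell, and dying cells shed membranes containing M. The non-targeting group experiences the same handling, while clearing and the sucrose cushion remove much of the debris and soluble protein. Some shared vesicle background could shrink the difference, but reversing it would require appreciably more damage in the RNF5 group, which nothing here suggests.

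The siRNA could also repress unintended transcripts, which a non-targeting sequence cannot control for. To cancel or mimic the expected effect, it would have to alter M export about as much as RNF5 loss does. Effects on plasmid expression or cell number are largely absorbed by dividing by lysate M, so a fairly specific trafficking effect would be needed. That is possible but is not the likeliest outcome. A second siRNA or an siRNA-resistant rescue would secure the eventual attribution.

On the working assumption, the pellet-to-lysate M ratio should be modestly lower with RNF5 siRNA than with non-targeting siRNA. Pellet M should fall while lysate M stays similar or rises slightly, and the reagent-only group should resemble the non-targeting group. Incomplete depletion will soften the difference, so the bands need to be measured within their linear range.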